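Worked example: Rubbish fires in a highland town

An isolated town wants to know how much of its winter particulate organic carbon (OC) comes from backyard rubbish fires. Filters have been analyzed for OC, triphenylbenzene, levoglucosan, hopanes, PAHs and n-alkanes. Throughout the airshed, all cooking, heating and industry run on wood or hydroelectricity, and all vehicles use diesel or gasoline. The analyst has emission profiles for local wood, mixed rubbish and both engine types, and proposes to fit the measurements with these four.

Before accepting a source list, ask whether it omits something that emits little carbon but much of a fitted marker. Natural gas and LPG can do this where they are burned. Their PAHs are then reassigned to other sources, inflating rubbish burning despite the presence of triphenylbenzene in the fit. This town runs on wood, electricity and liquid motor fuels, so there are no gas emissions to reassign. The four proposed profiles are appropriate.

Proceed with the ordinary chemical mass balance. Solve C_i = Σ_j F_ij S_j by uncertainty-weighted least squares, where C is the marker concentration, F is the marker-to-OC ratio and S is source OC. Include triphenylbenzene, PAHs and odd and even alkanes with the other markers. Examine residuals, R², χ² and collinearity, combining the engine categories if they cannot be separated.

Divide rubbish OC by measured OC to obtain the requested share. Because flaming and smoldering fires differ, try alternative rubbish and wood profiles one at a time, and present the resulting range beside the base value.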